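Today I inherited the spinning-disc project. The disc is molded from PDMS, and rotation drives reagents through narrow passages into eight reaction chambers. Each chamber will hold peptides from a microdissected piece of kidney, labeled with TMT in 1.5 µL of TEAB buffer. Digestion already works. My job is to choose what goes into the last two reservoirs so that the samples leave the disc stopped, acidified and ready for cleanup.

TMT samples contain leftover reactive tag, and whatever I use to destroy it also touches the device. Here that means PDMS, where the customary hydroxylamine followed by formic acid can generate bubbles and darken passages. Spinning does not change that chemistry, and trapped gas could stall a transfer.

I'll therefore have the first reservoir deliver 0.5 µL of 200 mM Tris, pH 8, after the labeling hour. That gives 50 mM of an amine that consumes TMT. I'll agitate for another hour, because hydroxylamine's 15 minutes might not even cover mixing. The second reservoir will deliver 2 µL of 10% formic acid, giving 5% in 4 µL. Pooling and C18 cleanup follow. TEAB can stay, since it tolerates this sequence with Tris.

I am relying on a qualitative observation from a single platform, so I'll photograph a blank disc before and after acid to confirm that it stays clear. I'll also challenge a quenched chamber with unlabeled peptide. Any tagging means I need more time or more Tris.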